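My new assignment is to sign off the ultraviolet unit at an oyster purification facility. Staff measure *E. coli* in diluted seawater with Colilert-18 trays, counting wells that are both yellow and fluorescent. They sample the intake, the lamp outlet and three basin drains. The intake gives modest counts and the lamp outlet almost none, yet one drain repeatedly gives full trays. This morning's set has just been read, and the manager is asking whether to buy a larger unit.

I must get random positive wells, large and small, from every tray tested by *E. coli*-specific PCR before anything is thrown away or reported. Some marine bacteria can mimic the signal, and a population living in that drain could fill its trays indefinitely while the intake's positives are real. If a tray's selected wells all confirm, its count stands. If not, I'll test its other positives and derive the concentration from confirmed wells, or call it unquantifiable. Only then can I judge whether the ultraviolet treatment falls short.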